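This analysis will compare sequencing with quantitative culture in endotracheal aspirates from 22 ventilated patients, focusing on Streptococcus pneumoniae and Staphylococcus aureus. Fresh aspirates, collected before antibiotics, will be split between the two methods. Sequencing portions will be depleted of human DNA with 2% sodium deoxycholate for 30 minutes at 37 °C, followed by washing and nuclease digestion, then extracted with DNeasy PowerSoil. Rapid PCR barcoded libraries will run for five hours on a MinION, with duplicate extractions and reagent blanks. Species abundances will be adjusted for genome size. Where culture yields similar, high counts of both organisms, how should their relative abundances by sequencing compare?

Sequencing will probably show far less S. pneumoniae than S. aureus, and may miss the pneumococcus altogether, even where culture counts are similar.

The cause is the depletion step. Deoxycholate triggers the pneumococcal autolysin, and 2% deoxycholate at 37 °C for 30 minutes essentially reproduces the bile solubility test used to identify this species by dissolving it. Pneumococci in fresh, untreated aspirates should be very susceptible. Their released DNA will be washed away or digested along with the human DNA, while S. aureus will remain largely intact until extraction. The culture portion never meets the detergent and will retain both organisms.

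Adjusting for genome size cannot restore the lost DNA. Duplicate extractions will agree because they share the loss, and reagent blanks detect only contamination. Low or absent pneumococcal reads therefore cannot be taken as evidence of low abundance or of a culture error, and the shares of the surviving species will be inflated.

Before processing patient samples, we will replace deoxycholate and test the alternative on aspirate spiked with known counts of both organisms. Saponin is a candidate, although pneumococci can also autolyse during that procedure. We will measure recovery by qPCR for lytA and nuc in depleted and undepleted portions, and retain an undepleted aliquot from every patient. Abundances will be compared with culture only once the two species show similar recovery.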